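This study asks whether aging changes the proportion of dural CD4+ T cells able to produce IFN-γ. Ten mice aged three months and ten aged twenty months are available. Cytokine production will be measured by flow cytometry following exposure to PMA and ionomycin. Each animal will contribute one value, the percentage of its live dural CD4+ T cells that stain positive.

The conventional choice would be to prepare a suspension and then stimulate it. In dura, this reportedly lowers viability substantially, making percentages noisier and possibly biased. We will therefore stimulate each dura intact with PMA, ionomycin and brefeldin A for 4 hours at 37°C, and only then digest it with collagenase D and DNase I for 30 minutes and stain. Because the advantage is unquantified and comes from one laboratory, we will first check both orders on matched duras for viability, absolute live CD4+ counts and cytokine signal above unstimulated tissue.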